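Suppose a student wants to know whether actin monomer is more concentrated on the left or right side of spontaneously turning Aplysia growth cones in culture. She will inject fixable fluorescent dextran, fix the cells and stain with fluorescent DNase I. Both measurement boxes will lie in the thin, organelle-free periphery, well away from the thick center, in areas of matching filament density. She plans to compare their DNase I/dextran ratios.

**When can this ratio mislead?** It can mislead when regions differ in how much staining resists washout. In cultured Aplysia cones, detergent applied before fixation strips most peripheral staining but proportionally less central staining.

**Does that difference affect her comparison?** No. Whatever holds the signal in the center, neither box samples it. Matching filament density also gives her comparable areas for a probe that binds filament ends.

**What should she do?** She should subtract background, divide DNase I by dextran in each box to correct for thickness, and compare the sides as planned.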